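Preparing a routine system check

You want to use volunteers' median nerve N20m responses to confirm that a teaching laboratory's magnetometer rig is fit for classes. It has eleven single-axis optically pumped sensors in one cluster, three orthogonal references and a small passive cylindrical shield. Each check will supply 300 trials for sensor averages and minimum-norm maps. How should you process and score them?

Score signal-to-noise ratio (SNR), and provisionally include first-order homogeneous field correction.

What to expect: The correction removes everything that looks uniform across the sensors, taking about half the N20m with it. A check based on peak height could therefore fail a healthy rig. SNR generally improves because proportionally more noise disappears. Relying on reference regression alone forfeits roughly two-thirds of the best source SNR and shifts its location backwards.

What to do: Remove mains frequencies, band-pass at 3–150 Hz, exclude faulty channels and regress out the references. Correct one copy, leave another uncorrected, and epoch both. Hold channels, trials and inverse method constant.

Divide the absolute difference between the mean of a 3 ms peak window and the baseline mean by the baseline standard deviation, using −0.2 to −0.1 s. Compare each volunteer's highest sensor and source values and where they fall. Judge locations across volunteers, since individuals vary.

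How to decide: Adopt the correction if SNR generally improves and peaks in plausible places. Log both versions if the outcome is mixed, and otherwise leave it off.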